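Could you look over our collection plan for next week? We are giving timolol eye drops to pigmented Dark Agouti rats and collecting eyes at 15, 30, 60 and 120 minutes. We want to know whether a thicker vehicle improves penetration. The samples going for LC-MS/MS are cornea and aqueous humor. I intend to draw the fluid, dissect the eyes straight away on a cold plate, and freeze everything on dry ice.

Go ahead with immediate dissection. Timolol binds melanin, so I did consider pigment carryover. It matters when retina must be peeled from the drug-rich pigment epithelium attached to it, and a 90-minute formalin fixation helps with that separation. Your samples are cornea and aqueous, and neither has to be peeled off a pigmented layer. A fixative bath could simply wash drug out of the cornea.

I would collect them as follows.

1. At each time point, euthanize the rat, briefly rinse residual formulation from the eye surface, and blot it. Treat both vehicle groups identically.
2. While the eye is still in the orbit, take about 10 µL of aqueous through the cornea with a 30G syringe, keeping clear of the iris. Freeze it promptly.
3. Enucleate, cut the cornea free just inside the limbus, and lift it away without any iris.
4. Blot, weigh and freeze the cornea, and clean the instruments between eyes.

Assay against matrix-matched standards, then compare the vehicles by their concentration-time curves for each sample type.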